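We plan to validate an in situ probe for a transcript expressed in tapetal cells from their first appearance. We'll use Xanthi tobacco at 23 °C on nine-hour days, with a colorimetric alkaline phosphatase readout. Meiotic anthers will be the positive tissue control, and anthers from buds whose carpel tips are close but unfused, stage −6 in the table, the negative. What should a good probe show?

Best answer: Anther autofluorescence is the familiar nuisance, but it won't affect a colorimetric readout.

Notice that your blank is certified by looking at a different organ. An outward state that persists for days can conceal the arrival of the very thing a control is supposed to lack. Here the carpels will still be open when tapetal cells are present, so a correct signal could lead you to reject the probe as nonspecific.

Expect staining on the inner side of the pollen sacs in your "negative" buds, as well as in the positives. In these conditions the inner tapetum forms about two days before carpel fusion, and nearly meeting tips go with an inner layer but no outer one.

For a true negative, section younger buds, with carpels just starting to arch and pistils under about 0.6 mm. Score the carpels and both tapetal layers separately in each bud, and order the buds by pistil length. Then hybridise sections adjacent to those in which you can see that neither layer has formed.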